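To learn whether an enzyme needs a flexible loop, one deletes the loop and measures what activity remains. In a DNA polymerase, however, borrowed boundaries can also remove a hinge residue that grips the DNA. The loop is blamed, although restoring that single residue restores activity.

To show that a bacterial small RNA pairs with a messenger, one mutates it and makes a matching change in the target. If the mutated bases serve two sites, both contacts break and only one is mended, so real pairing can fail the test.

The errors differ, but each comes from counting one casualty where there are two.

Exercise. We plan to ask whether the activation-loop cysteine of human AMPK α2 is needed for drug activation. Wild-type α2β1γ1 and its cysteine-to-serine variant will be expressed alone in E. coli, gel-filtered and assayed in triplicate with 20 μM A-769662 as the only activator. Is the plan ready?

Solution. A single alteration carries the whole argument, and a part with several duties loses them together. The cysteine's role during the assay corresponds to the loop. The hidden hinge, or second pairing site, may be its influence on the protein during expression.

In the related α1β1γ1 complex, wild-type leaves E. coli about 60% autophosphorylated on β1-Ser108, which stabilises the drug pocket. The equivalent mutant, C176S, has no detectable phosphate there, though it is still activatable. The reason is unknown, and for α2 this is only a suspicion. If it holds, a weak response would overstate the cysteine's direct role.

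So first blot both untreated proteins for pSer108, pThr172 and total subunits. If they differ, the repair is enzymatic, with no new construct needed. Treat both with CaMKK2 and MgATP, follow both sites to a plateau, and confirm equal occupancy before comparing drug responses.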